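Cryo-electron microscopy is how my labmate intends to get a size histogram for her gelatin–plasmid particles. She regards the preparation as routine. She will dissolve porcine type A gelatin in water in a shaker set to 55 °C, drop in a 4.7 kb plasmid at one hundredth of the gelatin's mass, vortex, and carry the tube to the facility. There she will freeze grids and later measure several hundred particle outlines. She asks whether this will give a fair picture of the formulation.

The plan needs one change, and it comes before the microscope. She would be introducing DNA while the gelatin is at 55 °C. For these materials at 100:1 in water, that produces much less uniform particles, at upward of twice the size obtained by mixing at 37 °C or room temperature.

Imaging particles individually offers no protection, because the difference is in the suspension that goes onto the grid. Measuring more outlines would only describe the oversized batch more precisely, and she would attribute its broad histogram to the formulation. Nor does the walk to the facility count as cooling the gelatin, since the DNA will already have been added hot.

The shaker is still the right place to dissolve the powder, at 3 mg/mL. She should then move the tube to a 37 °C bath, alongside an equal volume of plasmid at 30 µg/mL in water. Once both liquids have reached bath temperature, she should combine them, vortex for a minute on the highest setting, and freeze her grids from that sample.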